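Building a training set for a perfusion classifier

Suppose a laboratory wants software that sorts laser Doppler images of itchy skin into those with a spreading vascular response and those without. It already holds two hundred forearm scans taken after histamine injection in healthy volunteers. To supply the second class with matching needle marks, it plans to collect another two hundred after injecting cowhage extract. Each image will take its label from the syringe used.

This design would put flares in both classes and teach the software a false distinction. Cowhage spares the surrounding skin only when delivered on spicules. Once injected, it can produce a flare exceeding 10 cm², presumably through mechano-insensitive C-fibres lying below spicule depth. Build the negative class from 50 µL injections of β-alanine (8.9 mg/mL) and low-dose BAM8-22 (0.04 mg/mL), which cause itch with at most local redness in typical cases. Because this rests on little evidence and individuals vary, pilot each stimulus and inspect the measured areas before assigning labels.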